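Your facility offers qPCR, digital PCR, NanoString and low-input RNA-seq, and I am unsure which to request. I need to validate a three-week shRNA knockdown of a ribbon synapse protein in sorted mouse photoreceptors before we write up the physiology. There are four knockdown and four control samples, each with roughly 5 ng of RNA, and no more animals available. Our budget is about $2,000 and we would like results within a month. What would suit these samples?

I'd request RT-qPCR for the target and its closest partners. For a small, reasonably expressed panel, 5 ng is enough, and it should fit your budget and month.

1. Pick three or four partners whose loss could explain your physiology, such as Cacna1f, Rims2 or Bsn. Prolonged knockdown of one release protein can lower others, though this is uncertain in photoreceptors.
2. Test the assays first on a dilution series of spare retinal RNA, purchased if necessary. Use exon-spanning probe assays, ideally two for the target, and look for 90 to 110% efficiency.
3. Reverse transcribe about 2.5 ng of each sample in one batch, keeping the rest at −80 °C as insurance.
4. Run duplicates at roughly 100 to 150 pg RNA equivalent per well (100 pg for ten assays). Include two or three reference genes, such as Hprt and Ppia, and a rod or cone marker to check that the sorts are comparable. Add no-template and no-RT controls.
5. Compare ΔCt values with four animals per group, and report fold change with its confidence interval. Call a partner preserved only if its interval excludes a meaningful decrease. If one falls, report a combined perturbation.

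Choose digital PCR instead if the pilot puts your target beyond about 30 cycles or you expect less than 50% knockdown, since it is more precise for scarce targets and small differences. NanoString would generally need preamplification at this input. Low-input RNA-seq is worthwhile only if you need to examine off-target or compensatory changes more broadly, and would stretch both your budget and deadline.

If you have fixed retina left, stain for the protein and any lowered partner too, since lower mRNA doesn't guarantee loss at the ribbon.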